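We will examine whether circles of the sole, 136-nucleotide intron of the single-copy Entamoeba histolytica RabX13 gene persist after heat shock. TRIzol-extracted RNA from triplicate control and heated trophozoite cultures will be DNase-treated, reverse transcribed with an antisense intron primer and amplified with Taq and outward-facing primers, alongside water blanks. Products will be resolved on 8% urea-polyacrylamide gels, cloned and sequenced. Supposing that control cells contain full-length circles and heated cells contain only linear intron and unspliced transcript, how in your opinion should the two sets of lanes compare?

Control lanes should show a junction product, while heated lanes and water blanks should lack it. The band will be about 136 nucleotides if the primers sit back to back, possibly with fainter multimers from reverse transcription continuing around the circle.

Outward-facing primers converge only when the intron's ends are joined, so linear intron and unspliced transcript cannot support exponential amplification. Tandem genomic copies could mimic that junction, but RabX13 is single-copy with one intron, and the RNA is DNase-treated, so DNA is not a realistic source. Sequencing the control clones should show the intron's 3′ end joined directly to its 5′ end.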